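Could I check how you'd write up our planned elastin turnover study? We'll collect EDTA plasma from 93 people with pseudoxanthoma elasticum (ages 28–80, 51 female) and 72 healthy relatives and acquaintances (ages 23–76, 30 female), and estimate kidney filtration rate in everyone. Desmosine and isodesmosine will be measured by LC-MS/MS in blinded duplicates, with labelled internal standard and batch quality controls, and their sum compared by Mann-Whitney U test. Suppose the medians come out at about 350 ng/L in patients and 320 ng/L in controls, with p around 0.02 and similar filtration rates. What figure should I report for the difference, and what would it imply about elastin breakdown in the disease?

The gap is 30 ng/L, or about 9% of the control median, which is small enough that I want to check who is in each group before attributing it to disease.

Women make up 55% of patients and 42% of controls. For that 13-point imbalance to create the whole gap, the sexes would have to differ by roughly 230 ng/L, which is implausible at these concentrations. A realistic sex difference would contribute only a few ng/L.

Age deserves more attention, because desmosines rise through adult life. If I assume a rough slope of 2–3 ng/L per year, patients would have to be 10–15 years older on average to explain everything. The ranges overlap almost entirely and are offset by only four or five years. Ranges are a poor guide to means, but an offset that size would account for roughly 10–15 ng/L, and similar filtration rates give no hint of a large hidden age gap. Age could therefore trim the estimate, but is unlikely to erase it.

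I also consider whether patients simply clear desmosines more slowly. That would require filtration lower by something like 10%, and the similar measured rates argue against it.

I would report: "Median plasma desmosines were 350 ng/L in patients and 320 ng/L in controls, an unadjusted difference of 30 ng/L (about 9%; Mann-Whitney p ≈ 0.02)." Add the interquartile ranges and the Hodges-Lehmann shift with its confidence interval, calculated from the individual values. Alongside it, give each group's mean age and an estimate from regressing log concentration on group, age and sex, allowing for family clustering. I expect that to remain positive, though its size and significance need the actual data. The result would support modestly increased whole-body breakdown of mature elastin in pseudoxanthoma elasticum. It would not identify the tissue responsible, and the groups would overlap too much for diagnostic use.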